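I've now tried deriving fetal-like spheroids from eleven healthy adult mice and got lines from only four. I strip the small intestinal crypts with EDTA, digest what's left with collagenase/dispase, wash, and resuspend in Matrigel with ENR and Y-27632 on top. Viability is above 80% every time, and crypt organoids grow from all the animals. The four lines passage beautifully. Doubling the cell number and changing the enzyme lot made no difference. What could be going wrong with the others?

My best bet is the plating format. Adult wall digests mixed straight into Matrigel often give nothing, whereas letting the cells attach to set gel before covering them should give spheroids from most or all mice. Spreading may mimic injury and wake quiescent cells, though that is unproven. Your viability and crypt controls argue against poor tissue or medium.

In the order I'd test them:

- The cells may need to attach first. Set 150 to 200 µL of Matrigel per well of a 24-well plate and seed the digest on top in 250 µL of liquid ENR. After an hour at 37°C, gently remove the liquid, cover with 100 to 150 µL of Matrigel and let it set. Add ENR with 10 µM Y-27632, switching to basal medium after 48 hours. Ordinary domes are fine for passaging.
- You may be discarding the founders. Stop digesting while small clumps remain, skip fine strainers, spin at 300 g and plate the undigested fragments too.
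- EDTA stripping may vary between preps, leaving too little epithelium or enough crypts to take over. Standardise the segment, time and shaking, and inspect the wall before digestion.

Split each of the next three digests between your usual domes and the sandwich, with a third well for the coarse fragments. Rescue in the sandwich points to format, while growth only from fragments points to digestion or filtering. Expect clear cysts around day six, but keep wells for two weeks and hand-pick spheres away from budding organoids.

If that fails, add early-passage intestinal fibroblasts or try 1 µM PGE2. Both also swell ordinary organoids, so confirm that new lines stay cystic without them and express Trop2.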